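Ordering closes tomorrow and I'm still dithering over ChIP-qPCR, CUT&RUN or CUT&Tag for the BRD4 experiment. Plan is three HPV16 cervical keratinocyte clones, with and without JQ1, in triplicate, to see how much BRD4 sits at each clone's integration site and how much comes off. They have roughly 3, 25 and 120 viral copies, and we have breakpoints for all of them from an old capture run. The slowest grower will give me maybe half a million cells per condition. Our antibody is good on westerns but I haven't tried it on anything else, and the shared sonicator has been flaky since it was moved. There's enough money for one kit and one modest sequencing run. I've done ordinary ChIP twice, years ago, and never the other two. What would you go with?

Go with CUT&RUN. It avoids the sonicator, suits your cell numbers, and is generally more dependable for BRD4 than CUT&Tag, whose high-salt washes and open-chromatin bias could confuse a JQ1 comparison. ChIP-qPCR would only win with reliable shearing and several million cells per sample.

Order a CUT&RUN-validated BRD4 antibody too, since western performance predicts little, and check whether library reagents and spike-in are included. You need 18 BRD4 reactions plus controls and a pilot, so get a 48-reaction kit. Use about 100,000 to 150,000 cells per reaction for every clone, with independently grown replicates.

Pilot on your fastest grower at that input, comparing both antibodies with IgG and H3K4me3. Harvest gently with Accutase and check digitonin permeabilization with trypan blue. If H3K4me3 works but BRD4 is weak, try 0.1% formaldehyde for one minute. For treatment, 500 nM JQ1 for four to six hours against DMSO is a reasonable start. Keep JQ1 in the harvest and wash buffers for treated samples, since it is reversible.

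Aim for 5 to 10 million paired-end reads per sample, aligned to human plus HPV16. Normalize to spike-in, because JQ1 removes BRD4 globally and scaling by read depth can hide the loss. Don't automatically discard duplicates, as 120 copies of a small genome will produce real identical fragments.

Viral reads average over all copies, so report both total and per-copy signal, along with the fraction lost with JQ1 within each clone. Only junction reads and unique flanks are specific to the site, and those flanks may be amplified too. Save DNA from the same passage to recheck viral and flanking copy numbers and confirm the old breakpoints by PCR, since the comparison between clones depends on them.

Even with one breakpoint pair and matching viral and flanking copy numbers, a clone may also carry a virus-only tandem array. Crediting its reads to the mapped site inflates that site's total, while silent copies dilute the per-copy signal. Before assigning copies to a site, run a single-cutter Southern, where virus-host repeats give junction bands and virus-only repeats give 7.9 kb. Include a non-cutter lane for episomes, and confirm mixed arrangements by fiber-FISH. Otherwise, label viral signal as clone-wide. This needn't hold up tomorrow's order.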